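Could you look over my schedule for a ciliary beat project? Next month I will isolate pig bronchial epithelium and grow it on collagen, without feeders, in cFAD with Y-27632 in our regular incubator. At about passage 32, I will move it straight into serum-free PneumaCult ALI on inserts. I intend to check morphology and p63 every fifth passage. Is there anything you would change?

What stands out is 32 passages at ambient oxygen. Such cells can pass all your checks and form monolayers, then disintegrate within about two weeks of air lift. Nobody knows why, and lowering oxygen or supplying inhibitor at that stage will not save them.

Put the cells at 2% O₂, 5% CO₂ and 37 °C from the day of isolation, with 10 µM Y-27632. Differentiate them at ambient oxygen, still with 10 µM inhibitor, to get intact, ciliated layers. If you cannot get a tri-gas incubator, freeze early and record beating from cultures seeded around passage 2.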